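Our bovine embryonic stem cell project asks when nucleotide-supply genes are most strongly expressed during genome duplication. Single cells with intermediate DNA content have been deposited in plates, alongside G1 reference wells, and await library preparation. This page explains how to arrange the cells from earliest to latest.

Copied regions have twice the DNA of uncopied regions, so each genome records its own progress.

1. Sequence DNA and RNA from every well to link progress with expression.
2. Identify doubled bins relative to G1, and retain cells that are 10–90% replicated, where staging is clearest.
3. Fit smooth expression curves against percent replicated, choosing markers at 5% false discovery, because other systems' markers may not carry over.
4. Never reject wells on Seurat's G1 label, which requires no positive evidence. Most replicating mouse embryonic stem cells can receive it. The rate in cattle is uncertain, so compare labels with your DNA results.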